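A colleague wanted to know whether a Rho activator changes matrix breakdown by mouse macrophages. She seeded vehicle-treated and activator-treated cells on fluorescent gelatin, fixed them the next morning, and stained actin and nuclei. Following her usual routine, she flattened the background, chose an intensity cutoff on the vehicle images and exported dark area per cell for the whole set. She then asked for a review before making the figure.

The analysis needs another pass, beginning with the unprocessed images of treated cells. Rho activation increases contractility, and cells that pull harder may rip a film that vehicle-treated cells leave in place. Her cutoff accepts bare glass however it arose, so reduced proteolysis could appear unchanged or increased.

She should view gelatin and actin together in both groups, blind to treatment. A crisp gap beside a bright wrinkle suggests displaced film, whereas podosome digestion usually leaves dark patches with no bright rim. She should outline rips and folds and omit them from background correction and the degradation mask. Filtering by size will not do, because digested spots merge.

Next, she should set a common cutoff from intact film and clear digestion, and calculate degraded area divided by nuclei within the retained regions. The figure should show values before and after exclusion, ripped area, the share of cells removed and the share with actin puncta over digested spots.

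These criteria are reasoned rather than validated. A repeat with GM6001 would test them, because mechanical gaps should survive metalloprotease inhibition.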